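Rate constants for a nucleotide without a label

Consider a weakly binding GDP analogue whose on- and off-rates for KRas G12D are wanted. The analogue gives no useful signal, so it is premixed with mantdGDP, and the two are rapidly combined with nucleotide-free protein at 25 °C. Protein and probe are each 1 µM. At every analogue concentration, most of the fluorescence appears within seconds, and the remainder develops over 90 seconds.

The late fluorescence has two possible sources: departure of the analogue, and slow conversion of KRas that initially cannot bind. That pool, inferred rather than directly observed, may hold a quarter of the protein. Ignoring it assigns its amplitude to the analogue and should overstate the on-rate.

To separate them, collect 90 seconds of data with the analogue left out. Compare this with numerically integrated one-step binding. Where the rise outlasts the fitted tail, give the model a pre-equilibrated exchange between non-binding and competent protein, and fit all curves globally, control included.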